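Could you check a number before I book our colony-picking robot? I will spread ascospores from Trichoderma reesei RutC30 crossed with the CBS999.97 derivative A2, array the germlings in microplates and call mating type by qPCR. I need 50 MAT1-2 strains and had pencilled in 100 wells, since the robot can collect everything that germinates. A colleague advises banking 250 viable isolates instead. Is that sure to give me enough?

Yes, 250 is enough for about 95% assurance, as long as your cross repeats the frequency known for this pair. Only about one recovered isolate in four is MAT1-2. Your 100 wells would therefore hold about 25, leaving you half a panel short. The shortage persists when every germinating spore is collected, so the robot's thoroughness will not remove it.

To get the number yourself, divide 50 by 0.25, which gives 200 isolates just to reach the target on average. Then raise the total N until Np − 1.645 × √[Np(1 − p)] is at least 50, with p = 0.25. That happens a little below 250.

Set the robot to take all germlings, whatever their size, and count only wells that grow towards your total. Run both parents as qPCR controls. As the calls come in, work out the MAT1-2 share across all typed wells, and if it runs below a quarter, put that share into the formula and top up. Book the robot for 250 growing cultures, with spare wells for failed transfers.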